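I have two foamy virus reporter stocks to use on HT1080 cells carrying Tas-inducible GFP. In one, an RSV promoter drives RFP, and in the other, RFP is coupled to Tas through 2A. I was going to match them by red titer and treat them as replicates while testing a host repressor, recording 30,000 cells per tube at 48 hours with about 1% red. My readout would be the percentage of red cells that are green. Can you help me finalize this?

Matching by red titer and pooling is customary, but here the two titers count different things. The constitutive RSV marker includes silent and defective infections. The linked marker shows only cells making Tas and may miss around nine infected cells in ten.

Analyze the stocks separately, giving titer and green percentage for each. A repressor of the internal promoter should mainly reduce the green percentage with the RSV stock. With the linked stock, it should reduce titer while the percentage stays high, so your readout alone would miss it.

Next, record more cells. With roughly a tenth active, your RSV control tube would yield only about 30 double-positives. Divide the number you want by the product of the red fraction and the active share. For 300, that is 300/(0.01 × 0.1), or 300,000 cells. Tenfold repression of the share would raise this to at least three million.

The one-tenth estimate has not been established across constructs, so measure both fractions in a small, low-multiplicity run of every condition first.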